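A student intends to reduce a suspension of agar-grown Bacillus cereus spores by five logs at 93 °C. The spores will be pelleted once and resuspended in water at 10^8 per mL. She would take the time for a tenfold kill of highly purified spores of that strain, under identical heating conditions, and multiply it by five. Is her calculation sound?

No, as writing out its assumptions shows.

Each colony count comes from a particular preparation, p. Its log reduction after time t is

L(p, t) = log10[N(p, 0) / N(p, t)].

The required hold, T(p), is the time at which L reaches 5. With D as the tenfold kill time, her plan asserts

T(crude) = T(purified) = 5 × D(purified).

The right-hand equality needs a straight semilog plot, and survival curves can bend. The left-hand equality is the main trouble. In dense aqueous suspension at this temperature, crude plate-grown B. cereus spores die more slowly, so

ΔT = T(crude) − T(purified) > 0.

The mechanism is unsettled and no established conversion supplies ΔT, so it must be measured. To isolate cleanup, both terms must come from one harvest, split and matched for preheating, storage time and viable count. A second independent harvest tests repeatability. Each pair is followed in water at 93 °C through the full five logs.

If ΔT exceeds replicate scatter, she should first try standardizing her cleanup and holding for T(crude), then verify that hold in her actual procedure.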